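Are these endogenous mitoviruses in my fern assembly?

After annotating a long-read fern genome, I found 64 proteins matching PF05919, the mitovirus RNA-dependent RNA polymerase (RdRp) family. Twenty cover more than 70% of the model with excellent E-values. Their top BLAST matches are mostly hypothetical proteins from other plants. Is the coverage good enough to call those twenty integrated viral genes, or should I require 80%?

Neither cutoff answers the question. PF05919 has been built from a mixture of viral RdRps and reverse transcriptase (RT) relatives, so an ordinary plant maturase can produce a long, convincing match.

1. Download your version's source alignment, infer its tree, and label the groups using proteins whose functions or domains are established.
2. If it is mixed, build one RdRp profile and one RT profile. If it is clean, obtain an RT profile separately.
3. For all 64 proteins, take the RdRp bit score minus the RT bit score. This is the key test. Keep positive differences, except those too small to separate known RdRps and RTs withheld from training.
4. Reject strong RT BLAST matches and RT-like PalmScan cores.
5. Seek at least two more signs, such as a PalmScan RdRp core and a branch length under 1.5 to a known RNA virus in a tree that also contains RTs. That distance is only a guide.

Those hypothetical plant matches may be unlabelled viral copies, so they do not disqualify anything. To claim integration, show reads joining each surviving locus to flanking fern DNA.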